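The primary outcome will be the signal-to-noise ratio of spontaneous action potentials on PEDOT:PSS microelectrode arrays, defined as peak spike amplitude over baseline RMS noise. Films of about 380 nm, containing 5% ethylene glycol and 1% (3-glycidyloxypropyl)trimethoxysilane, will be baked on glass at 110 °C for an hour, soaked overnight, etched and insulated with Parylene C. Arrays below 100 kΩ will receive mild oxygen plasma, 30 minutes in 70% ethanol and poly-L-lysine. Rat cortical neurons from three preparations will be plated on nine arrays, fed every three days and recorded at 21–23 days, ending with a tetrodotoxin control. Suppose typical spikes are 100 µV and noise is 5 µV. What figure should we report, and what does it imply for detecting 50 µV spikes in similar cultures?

Your definition gives 100 µV divided by 5 µV, so the main question is whether that noise figure fairly represents electrodes that have spent three weeks under cells.

PEDOT:PSS can swell, delaminate or collect protein, raising its impedance. However, your silane crosslinks the film and anchors it to glass, and the overnight soak removes loosely bound material, so it should tolerate this culture period. More importantly, you measure both spikes and noise at 21–23 days, so any ageing is already included. Noise would have to double to 10 µV before a 50 µV spike sat at a usual detection threshold. For scale, even a purely resistive 100 kΩ source contributes only roughly 2 µV over a 3 kHz band, and thermal noise grows with the square root of resistance. Similar cultures would need roughly tenfold or greater resistance to reach that limit, which is unlikely.

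You might also wonder whether threshold crossings are noise or artefacts. At five times RMS, or 25 µV, Gaussian noise crosses only rarely and essentially never reaches 100 µV. Disappearance of the events in tetrodotoxin will confirm that they depend on neuronal firing.

Report a signal-to-noise ratio of 20, equivalent to 26 dB, stating the filter band and that it uses peak amplitude over RMS noise at 21–23 days. A 50 µV spike at the same noise has a ratio of 10, or 20 dB. It sits five noise standard deviations above a 25 µV threshold, so isolated spikes of that size should be detected almost every time in similar cultures. Overlapping spikes within dense bursts may still be harder to separate, but electrode noise should not be the limitation.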